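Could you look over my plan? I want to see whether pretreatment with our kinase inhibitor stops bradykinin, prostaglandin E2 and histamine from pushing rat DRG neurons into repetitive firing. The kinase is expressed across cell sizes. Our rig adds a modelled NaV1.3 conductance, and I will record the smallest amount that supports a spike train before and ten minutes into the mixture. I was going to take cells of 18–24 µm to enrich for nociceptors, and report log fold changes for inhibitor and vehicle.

A quick run could make a working inhibitor look useless, because your vehicle cells would hardly shift. Small neurons are already near their tipping point. Those above 30 µm start further away, and mediators cut their threshold by about half to two thirds, so record from them instead.

1. Select transiently firing cells that convert with added conductance, expecting some losses.
2. Fix temperature and channel kinetics, and return to −65 mV for each condition.
3. Locate rheobase within 50 pA using two-second steps. Increase conductance, relocating rheobase each time, until it evokes more than three spikes. Divide by capacitance.
4. Repeat in the mixture, scoring zero if no added conductance is needed.
5. Compare before-minus-during differences between groups, adjusting for baseline. Log fold changes would lose your zeros.

Plan on roughly 20 cells per group to detect half block. The supporting evidence is limited, so first confirm the vehicle shift, its scatter and mediator-free drift. None of this means that inflammation spares small neurons.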